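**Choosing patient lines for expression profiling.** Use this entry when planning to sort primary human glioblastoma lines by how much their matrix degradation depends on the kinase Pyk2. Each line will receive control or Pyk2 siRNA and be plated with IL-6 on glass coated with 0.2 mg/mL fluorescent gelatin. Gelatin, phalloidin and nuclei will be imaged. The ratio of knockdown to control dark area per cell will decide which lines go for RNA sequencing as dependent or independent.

These ratios come from software that calls every sufficiently dim pixel digested. In some primary human glioblastoma lines, however, Pyk2 siRNA makes cells pull, fold and tear the gelatin, and with IL-6 this can ruin the comparison. Tears raise the knockdown score, so a dependent line could be sequenced as independent.

1. Review raw gelatin beside actin for every line and treatment. This matters most, because a ratio cannot reveal tearing. Suspect sharp gaps against bright, bunched coating. If there are no folds or tears, calculate ratios normally.
2. Inspect a cell-free coverslip, and remake the coating if it is torn, since that damage is unrelated to treatment.
3. Where only cells cause tears, outline tears and folds blind. Score a few fields per condition with and without them, at one threshold, dividing by nuclei in the same regions. Record torn area and the fraction of cells excluded, as the most affected cells may be lost.
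4. If both scores put a line in the same class, keep the usual one and note the tears, because the assignment does not hinge on them.
5. If they conflict, report both and repeat with the broad metalloprotease inhibitor GM6001. Provided it suppresses control digestion, exclude persisting gaps as mechanical. Vanishing gaps settle nothing, since they could be digestion or tears in protease-weakened gelatin.
6. If tearing dominates or ambiguity remains, first try shorter incubation or stronger crosslinking across all conditions. Inspect again, and confirm that stimulated controls still digest, or the ratio will be meaningless.
7. Mark unresolved lines unquantifiable, so that they contaminate neither sequencing group.

*"Can I count on masking or a tougher coating to rescue a line?"*

No. Masking is not a validated correction, and changing the coating is only something to try. Judge it by the new images and controls, and sequence only lines whose digestion you can separate from tearing.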